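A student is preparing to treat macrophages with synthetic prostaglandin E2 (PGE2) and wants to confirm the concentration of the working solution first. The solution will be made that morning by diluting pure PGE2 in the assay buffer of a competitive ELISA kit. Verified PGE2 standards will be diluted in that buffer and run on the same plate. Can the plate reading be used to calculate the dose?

Yes, it can. Doubts about absolute PGE2 readings arise with supernatants from activated macrophages, where an ELISA can give notably higher values than liquid chromatography with tandem mass spectrometry. Laboratories differ on this, so anyone measuring such supernatants should compare the two methods using split samples and a known spike. The proposed explanations are that the antibody binds other cyclooxygenase products, or that mismatched standards or culture medium shift the calibration.

Neither could operate in the student's tube. It contains pure PGE2, so there are no related lipids for the antibody to bind. The standards are verified and share the sample's buffer, so there is no calibration mismatch. The macrophages enter the experiment only after the measurement is finished.

The ordinary procedure therefore applies. Dilute the working solution in assay buffer until it falls near the middle of the standard range, and run samples and standards in replicate. Fit the standard curve, interpolate the sample, and multiply by the dilution factor. Use that concentration to calculate the volume to add to the cells.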